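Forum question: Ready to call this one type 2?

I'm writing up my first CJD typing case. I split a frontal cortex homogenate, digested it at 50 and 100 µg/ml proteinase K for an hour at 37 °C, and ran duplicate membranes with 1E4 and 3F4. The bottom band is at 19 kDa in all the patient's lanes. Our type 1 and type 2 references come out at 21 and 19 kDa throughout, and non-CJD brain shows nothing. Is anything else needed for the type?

Best answer: What catches my eye is that your band is still there at 50 and 100 µg/ml. Whenever someone mentions 1E4 and 19 kDa together, I check the enzyme concentration. Around 5–10 µg/ml, that antibody can pick up a band of this size from type 1 brain or from abnormal PrP with little protease resistance, so a lightly digested sample cannot be typed. Nobody knows how common that is, as the observations are few.

Your digests are well beyond that range. A misleading band would be expected to have disappeared or been replaced by one at 21 kDa. Yours survives both doses, 3F4 sees it too, and all three references behave as they should.

So yes, call it type 2. You could write: "Frontal cortex contains type 2 PrP^Sc, with a 19 kDa unglycosylated fragment detected by 1E4 and 3F4 after digestion with 50 and 100 µg/ml proteinase K." Add the incubation details and show the reference lanes in your figure. You don't need another blot.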